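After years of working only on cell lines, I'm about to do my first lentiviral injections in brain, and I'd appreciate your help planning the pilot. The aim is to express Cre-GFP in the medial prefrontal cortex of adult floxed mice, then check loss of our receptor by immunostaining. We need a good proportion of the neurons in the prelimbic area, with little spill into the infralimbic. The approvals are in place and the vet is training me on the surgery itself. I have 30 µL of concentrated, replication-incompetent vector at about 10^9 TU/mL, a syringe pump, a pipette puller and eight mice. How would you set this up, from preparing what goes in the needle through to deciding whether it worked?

I'd inject undiluted vector and compare two volumes, since lentivirus usually stays within about half a millimetre of the tip and coverage will be your main limitation.

1. Use two mice to check coordinates with dye. Start around AP +1.9, ML 0.3 and DV -2.1 mm from the skull at bregma, adjusting for your strain. Err dorsally to spare infralimbic cortex, and avoid the sagittal sinus.

2. Give three mice 300 nL and three 600 nL, unilaterally, leaving the other hemisphere as a staining control.

3. At first thaw, make 3 µL aliquots and store them at -80°C. Keep each day's aliquot on ice and spin it briefly to remove debris.

4. Pull a long taper and trim to a 25 to 40 µm opening. Backfill with mineral oil, connect to the syringe without bubbles, and front-load about 1.5 µL.

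5. Confirm that a droplet forms before each insertion. Inject at 50 to 100 nL/min, watching the meniscus, then wait ten minutes and withdraw slowly to limit reflux.

6. Perfuse at four weeks to allow existing receptor to turn over, and cut 40 µm serial sections. Stain for GFP, NeuN and your receptor, having optimised that antibody beforehand, ideally against knockout tissue.

7. Measure the percentage of prelimbic neurons expressing GFP, the share of GFP cells in infralimbic cortex, and receptor signal against the opposite side. Set criteria beforehand, for example half the neurons in the injection core transduced, under 10% spill, and receptor loss in 80% of green neurons.

If coverage falls short, use two sites about 0.5 mm apart along the AP axis. For most of prelimbic cortex, a small volume of AAV-hSyn-Cre is usually better. If staining persists, check the floxed exon by in situ hybridisation, because receptor on incoming axons can mask deletion. Include a GFP-only control in the main study, plus Cre in wild-type mice to check toxicity.

If the spread is right but too few neurons are green, try adding fresh bovine testicular hyaluronidase to the vector at 2 U/µL final, approvals permitting. It loosens the matrix around neurons and can improve transduction without widening spread. That dose is for rat cortex and high doses are toxic, so check neuronal survival and receptor staining against vector alone. Skip it if your study needs intact perineuronal nets.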